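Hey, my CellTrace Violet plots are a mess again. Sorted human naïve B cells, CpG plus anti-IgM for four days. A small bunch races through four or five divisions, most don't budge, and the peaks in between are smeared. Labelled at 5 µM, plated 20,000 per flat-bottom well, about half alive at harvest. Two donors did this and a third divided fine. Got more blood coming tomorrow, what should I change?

My best bet is that the cultures are too sparse and short of survival signals. Naïve human B cells express little TLR9 and respond unevenly to CpG plus anti-IgM, and your fast dividers may be contaminating memory cells. I would make these changes, in order of priority:

- Plate 50,000 to 100,000 cells in 200 µl in round-bottom 96-well plates, since cell contact helps survival.
- Add CD40L and IL-21. Start with multimeric CD40L at around 100 ng/ml, depending on the product, and IL-21 at 25 to 50 ng/ml. Use CpG 2006 at about 2.5 µg/ml and F(ab')2 anti-IgM at 5 µg/ml, because intact IgG can engage inhibitory Fc receptors.
- Reduce the dye to 1 to 2 µM, as 5 µM can be harsh on small cell numbers. Mix equal volumes of cells and double-strength dye quickly for even labelling, incubate for 15 to 20 minutes at 37 °C, then quench with complete medium.
- Sort CD27-negative, IgD-high cells conservatively, exclude IgG and IgA, and check purity. A few memory cells can dominate a CpG response.

Tomorrow, compare your current stimulus with and without CD40L and IL-21 in round-bottom wells, keeping one old-style well for reference. Include labelled unstimulated and unlabelled stimulated controls. Rescue by replating points to density, rescue by the additions points to inadequate stimulation, and better survival without dye points to toxicity.

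Run some labelled cells after a few hours, too, because a broad starting peak will never resolve into clean generations. If it is broad, label before sorting next time and sort a narrow dye band. Harvest on days four and five, gating on live singlets.

If the experiment must remain T-independent, replace CD40L and IL-21 with BAFF at about 100 ng/ml, and expect a sizeable undivided fraction.

If the fast subset persists, check receptor mutations in those cells and the starting fraction, since reanalysis with your sort markers cannot reveal IgD+ CD27-negative memory cells. Naïve sorts are usually fairly clean, though estimates are mixed, so only consider extra CD20, CD21 and CD24 gates if you find memory-level mutation. They cost cells and are unproven on a sorter.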